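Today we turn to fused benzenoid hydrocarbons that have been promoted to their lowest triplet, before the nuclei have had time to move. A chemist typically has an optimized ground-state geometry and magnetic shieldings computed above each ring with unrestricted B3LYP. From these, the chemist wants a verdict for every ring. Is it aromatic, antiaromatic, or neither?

Your choice of electronic structure method can decide that verdict. For small acene triplets, B3LYP gives shifts that are around 10–30 ppm more positive than those from CASSCF with the full π space. A strongly antiaromatic ring survives such an error, but a ring near zero changes category. And you get no warning from ⟨S²⟩, which may sit happily at 2.

So, first, use state-optimized CASSCF with gauge-including atomic orbitals whenever you can pay for it. Dalton does this. Stay at the ground-state geometry and include every valence π electron and orbital. Fourteen in fourteen is manageable with 6-311G(d).

Second, make sure you have the right state. Read its symmetry and main configurations, because the energy ordering can be wrong.

Third, go one ångström above each ring center, take the shielding component perpendicular to the ring, and reverse its sign. That is NICS(1)zz. Use the orbital part alone, so that triplet and ground state are on an equal footing. Clearly negative means aromatic, like ordinary benzene at about −27 ppm. Clearly positive means antiaromatic, and a few ppm either way means neither.

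What if CASSCF is beyond your budget? Then run UHF alongside UB3LYP, changing nothing else, because UHF usually leans the other way. When they give the same label, accept it. When they give modest values with different signs, show both and call the ring probably nonaromatic. They are not guaranteed limits, but they stop you from believing a lone +10.

Finally, cross-check. A nonaromatic ring should have isotropic NICS(0) and NICS(1) near zero, although its NICS(0)zz may be misleadingly large. For close calls, plot the isotropic shielding. Strong antiaromaticity deshields the ring interior, and the bond shielding weakens and moves outward.

All this rests on few molecules, one functional and unrelaxed geometries, and CASSCF itself misses dynamic correlation. Never apply a constant correction, and never carry triplet labels over to excited singlets.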